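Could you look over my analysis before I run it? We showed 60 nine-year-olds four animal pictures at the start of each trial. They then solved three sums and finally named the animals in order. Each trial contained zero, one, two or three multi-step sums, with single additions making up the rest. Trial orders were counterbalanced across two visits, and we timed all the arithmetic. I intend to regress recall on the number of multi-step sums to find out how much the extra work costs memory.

Your children memorize pictures, and they see all of them before any arithmetic begins. That makes your regression appropriate. Trouble arises when children must remember the answers they calculate, because a multi-step sum leaves its own answer harder to recall. In lists with a fixed mix, those weaker answers also tend to wait less, concealing forgetting. None of your animals is the product of a sum, so no term for that cost is needed.

1. Score each animal as correct or incorrect in its position.
2. Fit logit(probability correct) = child intercept + picture position + visit + d × number of multi-step sums, with position as a category. A negative d indicates poorer recall with more work.
3. For a slope per second, replace the count with total arithmetic time on that trial.
4. Look at the slope for each position and visit, then pool if they broadly agree.

Present the result with its confidence interval as the joint effect of waiting and doing arithmetic, since your manipulation increases both together.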